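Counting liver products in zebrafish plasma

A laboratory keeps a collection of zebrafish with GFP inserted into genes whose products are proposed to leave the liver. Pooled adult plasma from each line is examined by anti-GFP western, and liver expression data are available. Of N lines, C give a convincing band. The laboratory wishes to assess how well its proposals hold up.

A band requires both that the protein circulates and that its tagged form is secreted, intact and visible. If a fraction f circulate and the blot sees a fraction s of those, then C/N ≈ fs. Since s can be half or less, C/N alone can badly understate f. For known plasma proteins f = 1, so their detection rate estimates s. Blot at least five identically, matched in tag, abundance, size and processing, and compare C/N with their rate. Rough agreement is compatible with good proposals. Liver expression cannot supply s, because mRNA does not reveal a tag's fate.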